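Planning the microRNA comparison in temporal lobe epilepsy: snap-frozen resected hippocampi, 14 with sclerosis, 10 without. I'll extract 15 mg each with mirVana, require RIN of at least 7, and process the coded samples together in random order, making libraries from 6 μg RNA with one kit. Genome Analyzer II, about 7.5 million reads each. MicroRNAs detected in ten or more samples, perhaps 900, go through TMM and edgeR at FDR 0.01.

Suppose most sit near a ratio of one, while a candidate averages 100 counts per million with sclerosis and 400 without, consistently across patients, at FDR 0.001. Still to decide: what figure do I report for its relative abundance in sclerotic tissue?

Report a relative abundance of about 0.25: fourfold lower in sclerotic than in non-sclerotic hippocampus, or a log2 fold change of about −2. Use edgeR's fitted estimate for the final figure, with the FDR of 0.001.

The ratio is 100/400, and depth is ample. At 7.5 million reads, those levels correspond to roughly 750 and 3,000 reads per library, somewhat fewer after mapping losses. Most microRNAs sit near one, as TMM assumes, so a shift in library composition is not producing the difference.

Could adapter ligation bias distort the figure? It can greatly favour one microRNA over another, but here the same sequence is compared across libraries made with one kit, in random order. Its capture efficiency multiplies both means and cancels in the ratio, so no correction is needed.

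Wording for the results: "The candidate was approximately 75% less abundant in sclerotic hippocampal tissue (n = 14) than in non-sclerotic tissue (n = 10; FDR 0.001)."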